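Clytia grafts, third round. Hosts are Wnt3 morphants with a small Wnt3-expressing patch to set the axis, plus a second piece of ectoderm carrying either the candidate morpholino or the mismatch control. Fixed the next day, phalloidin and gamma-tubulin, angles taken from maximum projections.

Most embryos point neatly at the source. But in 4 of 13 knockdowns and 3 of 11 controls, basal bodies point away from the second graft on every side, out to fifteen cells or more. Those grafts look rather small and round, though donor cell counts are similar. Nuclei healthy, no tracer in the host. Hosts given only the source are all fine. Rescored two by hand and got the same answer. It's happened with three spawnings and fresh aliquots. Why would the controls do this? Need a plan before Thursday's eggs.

Those grafts probably haven't integrated fully. In Clytia, a protruding rosette of donor cells can act as an aboral pole without any candidate knockdown. Basal bodies point away from it, and host cells relay that polarity outwards. Strain or altered adhesion is the likely cue, though the mechanism is uncertain. In projection, such a graft would look small and round. With similar rates in both groups, these embryos tell you nothing about the candidate yet.

The main alternative is a projection artefact. On a slope, apical basal bodies look displaced relative to deeper cell outlines, giving a radial pattern that hand scoring would reproduce. A signal from the wound itself comes third.

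Before Thursday, reslice all 24 actin stacks, blind to treatment and basal bodies. Flag grafts that protrude, form rosettes or have a smooth border with cells elongated around it. Remeasure in the local apical plane, which should remove any projection artefact. Judge the candidate only from flush, unflagged grafts, but report how many you flag per group, since knockdown could affect integration. A core polarity knockdown should reverse cells on the graft's aboral side and spare oral and lateral neighbours, so score each side separately.

On Thursday, give every host the Wnt3 source and compare no further operation, a sham wound, a graft of Wnt3 morphant ectoderm without a second morpholino, and your mismatch graft. Aim for fifteen to twenty each, since only about a third respond. Reorientation around shams implicates wounding or closure, around both graft types implicates the inserted tissue, and around mismatch grafts alone implicates the donor treatment. If poor integration already explains all seven, spend the eggs on knockdown and mismatch grafts instead.

Match donor and host stages, fit each piece to its hole, and keep grafts at a constant distance well away from the source, which can mask a real effect nearby. Photograph them after an hour and again a few hours later to see which flatten, mount without compression, and set the exclusion rule before scoring.

To confirm any effect, or if rounding persists, make knockdown patches by injecting one blastomere with morpholino and tracer at the eight- to sixteen-cell stage, which avoids the second wound. A real effect should persist in flat tissue. Keep the odd embryos and analyse them separately.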